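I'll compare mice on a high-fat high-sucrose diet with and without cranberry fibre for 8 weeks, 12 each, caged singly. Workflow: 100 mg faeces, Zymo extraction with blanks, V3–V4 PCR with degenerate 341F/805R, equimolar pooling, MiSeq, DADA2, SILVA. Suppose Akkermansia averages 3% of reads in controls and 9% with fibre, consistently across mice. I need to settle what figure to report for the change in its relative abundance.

Let's put the arithmetic on the board first. Going from 3% to 9% is a threefold rise, or six percentage points. What we need to know is whether the workflow could distort that comparison.

We might worry that Akkermansia is recovered with a different efficiency from its neighbours, through lysis, primer matching or 16S copy number. These primers cover it well, and both groups get the same treatment, so any bias should be roughly a constant multiplier. That doesn't cancel perfectly in proportions, so let's try some numbers. If we overcount it twofold, the true shares are about 1.5% and 4.7%, a ratio of 3.1. If we undercount it twofold, they are about 5.8% and 16.5%, a ratio of 2.8. The percentages move a lot, while the fold change barely does. To spoil the ratio, fibre would have to change the average recovery of the rest of the community substantially. Carried-over polyphenols could inhibit PCR, but after column cleanup we would expect that mainly to affect yield across all taxa.

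Then we have the denominator. Fibre can add faecal bulk and change total bacterial load, and equimolar pooling discards information about load. Akkermansia could in principle triple its share without multiplying, if everything else fell by about two thirds. That would matter for a claim about cells per gram, but we are asking about relative abundance, so it leaves our figure intact.

We should therefore report an approximately threefold increase in Akkermansia relative abundance, from 3% to 9% of 16S reads, with a confidence interval calculated from the individual mice. We can add the six percentage point difference as a description of the reads, but the fold change is the more robust headline, and it needs no correction factor.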